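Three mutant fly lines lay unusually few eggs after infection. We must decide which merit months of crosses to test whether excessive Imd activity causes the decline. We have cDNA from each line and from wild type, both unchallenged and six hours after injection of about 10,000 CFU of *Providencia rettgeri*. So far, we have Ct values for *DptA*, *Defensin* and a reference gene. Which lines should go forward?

The choice depends on how signaling becomes a Ct value. Each cycle roughly doubles the product, so normalized abundance is proportional to 2^(−ΔCt), where ΔCt is target Ct minus reference Ct. Dividing infected mutant by infected wild type gives 2^(−ΔΔCt).

That ratio exceeds one only if losing restraint produces more of the chosen transcript. Two requirements follow.

First, the transcript must be able to rise further. Diptericins can stay flat under this challenge despite inhibitor loss, possibly because they are already maximal.

Second, it should depend on Imd alone, since shared Toll input can mask a repressor of Relish-only transcription. Dependence varies with the stimulus: *Defensin* qualifies after *Listeria* infection but fails after *P. rettgeri*.

*Attacin D* meets both requirements here. Measure it in all your samples, and advance lines exceeding infected wild type regardless of *DptA*. Confirm them by rescue or over a deficiency before the longer crosses.

Support is limited and varies between labs, so before excluding any line, check that infected *pirk* mutants show elevated *AttD*.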